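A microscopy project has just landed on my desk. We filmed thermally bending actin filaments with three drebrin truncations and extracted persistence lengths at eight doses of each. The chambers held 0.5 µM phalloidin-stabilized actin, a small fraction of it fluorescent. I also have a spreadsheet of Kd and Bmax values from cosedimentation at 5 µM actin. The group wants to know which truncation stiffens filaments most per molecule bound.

I could generate occupancies from the spreadsheet in minutes, but that would carry apparent constants across a tenfold dilution. They might work for two truncations and fail for the third. If that one bound half as much as I calculated, I would halve its stiffening per molecule and blame the missing domain. Using a microscope as the readout doesn't protect me, because the error is in the denominator.

Would the quadratic binding equation be enough? It handles depletion, which I must account for, but still assumes that Kd and Bmax transfer. More movies would just inherit the same bias. So most of my effort belongs in new binding measurements.

1. I'll spin all three truncations with 0.5 µM actin, copying the chambers' labeling, phalloidin, imaging buffer and temperature. Testing only the tightest binder would leave the other two unverified. Samples of 400 µl will contain as much actin as 40 µl at 5 µM.

2. I'll include all eight doses, with actin-free blanks. Calibrated gels will give me v as blank-corrected moles of drebrin per mole of pelleted actin.

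3. I'll draw the spreadsheet's predictions over those points. The evidence that constants fail this way is slim, the cause is unknown, and drebrin may be fine. I can't assume the weakest binder is off by two. Wherever a truncation agrees, we can use its prediction over that range in future.

4. I'll plot persistence length against measured v and compare slopes at low occupancy. I'll report maximal stiffening separately, and consider effects on neighboring protomers only if a curve clearly outperforms a line.

5. I'll screen for bundles, which would look stiff, using turbidity and FRET between differently labeled filaments. A 20 mM MgCl2 sample will be my positive control, though FRET could miss loose association.

Until the spins are finished, I can share any plateaus we observed directly. The ranking per molecule will have to wait.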